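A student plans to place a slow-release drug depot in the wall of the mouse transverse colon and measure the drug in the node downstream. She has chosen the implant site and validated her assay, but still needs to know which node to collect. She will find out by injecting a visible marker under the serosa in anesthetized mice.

1. Which tracer should she load? She should inject 10 µl of black Chinese calligraphy ink, which stays local and marks the node within seconds.

2. Why would the usual markers mislead her? India ink and graphite remain in place without visibly draining. Evans blue and Chicago blue at 2% drain, but spread too far to link one site to its node.

3. How can she check her bottle? Because the evidence is qualitative and covers one brand per ink, she should first inject the ileum, expecting a compact deposit and a darkened vessel and node within a minute.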